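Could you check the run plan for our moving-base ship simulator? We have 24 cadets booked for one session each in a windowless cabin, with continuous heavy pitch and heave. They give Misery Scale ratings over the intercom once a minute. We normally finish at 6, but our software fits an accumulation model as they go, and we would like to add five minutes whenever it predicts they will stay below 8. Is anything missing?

Approving this as written would treat a flat forecast as proof that there is time to spare. Standard accumulation models always settle towards a plateau, whereas a person can level off and then vomit within half a minute of reaching mild nausea.

1. Remove the extension, whatever the software predicts.
2. Decide whether you can accept vomiting in the cabin. If you cannot, finish at the first rating of 5 or above, or 4 for more caution. Neither cutoff is proven.
3. If you finish at 6, allow for 24 × 0.06 to 24 × 0.25, or about one to six cadets retching or vomiting. Write your consent form and stock the cabin for six.
4. Leave the intercom open so that cadets report each change as it happens.
5. Pilot the procedure, logging symptoms after the cabin stops too. The range comes from limited evidence on fore-and-aft motion, and your rate may differ.

You can also fit each cadet's ratings against time as MISC = a·t^b. An exponent above 1 marks acceleration, where forecasts do worst, but a lower one never justifies continuing.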